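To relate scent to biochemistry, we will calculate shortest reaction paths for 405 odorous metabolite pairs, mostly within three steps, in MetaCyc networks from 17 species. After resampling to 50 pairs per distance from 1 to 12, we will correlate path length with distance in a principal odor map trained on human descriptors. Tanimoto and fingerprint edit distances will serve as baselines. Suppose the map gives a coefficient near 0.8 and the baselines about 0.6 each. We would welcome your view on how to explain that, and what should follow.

My first question would be whether the ranking reflects a lucky draw. If your 600 points come from those 405 mostly short-range pairs, the distant bins must reuse a limited set of molecules. Still, even with only 100 effectively independent pairs, the uncertainty on the difference between coefficients would be roughly 0.06, against a gap of 0.2. Another draw is unlikely to reverse that. Only a tail dominated by a handful of compounds would worry me, and counting unique molecules per bin will reveal that.

The baselines also deserve thought. Fingerprint similarity was developed largely to find close analogues among drug-sized molecules, which have many substructures to share. Odorants are small and set few bits, so one reaction can change much of a fingerprint, and Tanimoto distance may approach its ceiling within a few steps. That could cost it some linear correlation. However, edit distance has no comparable ceiling, although it is sensitive to molecular size, and it does no better. Saturation alone is therefore unlikely to explain the gap. Rank correlations and count fingerprints would show how much it contributes.

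I would take the result as good evidence that the odor map tracks metabolic proximity better than these two structural measures. Since the map is itself computed from structure, the likely explanation is that training on human descriptors emphasizes features conserved within biosynthetic families, such as terpene skeletons, fatty chains and sulfur groups. This fits the idea that smell is tuned to metabolic relationships, without establishing that it evolved for that purpose. Next, check whether successive intermediates trace smooth paths through the map, and compare against the same network untrained or trained on an unrelated property, to isolate what odor training adds. Then test an independent prediction, such as whether compounds occurring together in essential oils lie closer than their fingerprints suggest.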